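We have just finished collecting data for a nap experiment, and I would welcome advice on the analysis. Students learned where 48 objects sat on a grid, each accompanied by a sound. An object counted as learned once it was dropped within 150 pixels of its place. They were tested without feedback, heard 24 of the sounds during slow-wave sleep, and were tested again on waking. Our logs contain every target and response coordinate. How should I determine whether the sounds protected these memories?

The most important choice is to measure each final placement from that student's own pre-nap placement. A 150-pixel tolerance lets people settle on a slightly wrong spot and keep it. A sound supplies no position, so that spot is presumably what it reactivates.

Distance from the target can miss this. Imagine an object placed 60 pixels right of its target that then slips 45 pixels upward. It ends 75 pixels away, so only 15 pixels of change register. Neither subtracting baseline error nor using it as a covariate restores the lost direction.

1. Remove probable pre-nap guesses, since they mark no remembered spot. You could drop errors more than two standard deviations above the student's mean. Then match the cued and uncued items on pre-nap error.

2. With s for studied, 1 for pre-nap and 2 for post-nap, calculate drift = sqrt((x2 − x1)² + (y2 − y1)²) and error = sqrt((x2 − xs)² + (y2 − ys)²). Commit now to drift as the primary outcome for stabilization, with error secondary for accuracy.

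3. Before separating the conditions, verify that mean drift is below mean error for most students. If it is not, the offsets may be mostly response noise, and you should rely on error.

4. Take mean uncued drift minus mean cued drift for each student, and test those values against zero. Positive values mean that cued memories held steadier.

5. Examine wild guesses by fitting post-nap placements with a two-dimensional Gaussian around the reference point plus a uniform density of 1/screen area. Pool students if trials are scarce. Call a placement remembered when the Gaussian is its likelier source, and compare remembered rates across conditions, using each reference point in turn.

Publish both outcomes, because a student can faithfully retain a mistake. There is good evidence that offsets persist, but little so far that drift detects cueing better. You can examine that by directly comparing your two standardized effects.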